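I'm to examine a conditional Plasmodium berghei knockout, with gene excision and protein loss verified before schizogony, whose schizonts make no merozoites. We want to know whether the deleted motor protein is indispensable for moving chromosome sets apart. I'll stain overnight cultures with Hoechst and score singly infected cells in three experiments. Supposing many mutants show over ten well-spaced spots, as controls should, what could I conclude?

Unexcised parasites or leftover protein would be the usual worry, but both have been checked.

I would, though, be scoring an intermediate event in cells that never finish. Such readouts flatter whenever the claim concerns a later step that can fail separately. Human B cells, for instance, can fire an early signal after cytokine treatment yet barely respond the next day. Here, chromosomes part inside an intact nuclear envelope, so several spots may share one nucleus, and calling them nuclei could conceal a failed final division.

But does my claim reach that far? It concerns only whether chromosome sets move apart, and they have done so whether or not an envelope still surrounds them. I could conclude that segregation can occur without this protein. I'll count the Hoechst foci as planned.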